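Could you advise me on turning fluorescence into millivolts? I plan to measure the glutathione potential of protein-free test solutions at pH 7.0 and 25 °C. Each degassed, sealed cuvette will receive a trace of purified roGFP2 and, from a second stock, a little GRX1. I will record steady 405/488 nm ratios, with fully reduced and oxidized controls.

Air oxidation is the usual fear, but your degassed, sealed cuvettes deal with that. The pairing with GRX1 does raise the question of whether a standard constant is being carried over to a different molecule. Such transfers can mislead, as when HIV antibodies, possibly because they are unusually mutated, lead people to overestimate immune rejection of other antibodies in macaques.

That error needs an altered sensor. Fusing GRX1 to roGFP2 appears to lower its midpoint to about −290 mV, making customary conversions 10 mV too oxidizing. Your GRX1 is a separate molecule, however, and only speeds equilibration.

Use the ordinary midpoint. Obtain the oxidized fraction, OxD, from your controls, including the 488 nm intensity correction, and calculate E = −280 + 12.85 ln[OxD/(1 − OxD)] mV.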